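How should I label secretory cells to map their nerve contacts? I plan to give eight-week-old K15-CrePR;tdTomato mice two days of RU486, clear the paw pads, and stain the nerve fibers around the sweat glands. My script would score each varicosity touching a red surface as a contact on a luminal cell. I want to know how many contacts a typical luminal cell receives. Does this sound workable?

Your script would count myoepithelial contacts too, because this driver labels both sweat gland layers in adults, even with two days of dosing. Induction at postnatal days 5–9 reportedly marks luminal cells alone, but labs get different results, so test it with your own reporter and dose. On day 22, stain for K8 (luminal) and smooth muscle actin (myoepithelial), including separately housed vehicle controls. Look for good luminal labeling, with almost none in myoepithelium or controls. Keep both stains in the adult maps, and score luminal contacts only on red, K8-positive cells.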